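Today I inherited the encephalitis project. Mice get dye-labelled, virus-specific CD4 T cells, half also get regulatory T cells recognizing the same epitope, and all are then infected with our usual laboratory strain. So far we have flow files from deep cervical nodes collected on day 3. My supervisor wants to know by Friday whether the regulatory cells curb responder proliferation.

These files cannot settle it. Regulatory cells seem to keep divided responders in the node while control responders leave, so I could find more cells and dimmer dye despite real suppression. That retention is inferred from one model, so I should check the distribution myself. I will harvest both groups on days 3, 4 and 5, reading absolute responder counts and dye profiles in node, spleen and brain together. A fuller node with emptier spleen and brain would suggest retention. Less dilution and fewer cells throughout, without extra death, would support suppression.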